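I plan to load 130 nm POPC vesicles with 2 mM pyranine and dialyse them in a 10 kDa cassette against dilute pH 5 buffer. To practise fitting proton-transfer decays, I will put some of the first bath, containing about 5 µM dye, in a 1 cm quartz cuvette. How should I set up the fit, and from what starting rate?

**Best answer:** Mention of vesicles makes me ask how much surface the dye sees, since a large area can hold solutes through many weak bonds. That requires plentiful surface in the measured sample. Inside your vesicles, dye faces over 100 mM lipid and transfers at about 5 ns⁻¹, probably slowed by membrane interaction, although it doesn't report surface transfer as tethered dye does.

But you are sampling the bath. Vesicles cannot cross a 10 kDa membrane, so your cuvette will contain free pyranine with no bilayer to associate with.

Treat it as an ordinary aqueous solution. Excite near 400 nm, collect at 440–470 nm, and fit the initial decay with the instrument response included, starting from the usual bulk rate of 9 ns⁻¹.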